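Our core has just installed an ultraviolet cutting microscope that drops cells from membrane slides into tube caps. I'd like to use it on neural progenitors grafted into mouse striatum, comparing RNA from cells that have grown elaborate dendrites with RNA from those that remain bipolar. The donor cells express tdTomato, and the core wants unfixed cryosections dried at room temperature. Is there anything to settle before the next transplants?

Yes, give a sparse subset of donor cells directly fused ChR2-YFP. Thawing and drying will probably erase soluble tdTomato whichever laser you use, while a fluorophore tethered to a multipass membrane protein still shows processes after ethanol and xylene. Retention is untested in striatal grafts on membrane slides, so put one unfixed graft through the entire procedure.

For simply collecting donor somata, your present cells may do. Before replacing them, try embedding the brain fresh, keeping the cut sections frozen and dehydrating quickly, then look for distinct red cell bodies.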